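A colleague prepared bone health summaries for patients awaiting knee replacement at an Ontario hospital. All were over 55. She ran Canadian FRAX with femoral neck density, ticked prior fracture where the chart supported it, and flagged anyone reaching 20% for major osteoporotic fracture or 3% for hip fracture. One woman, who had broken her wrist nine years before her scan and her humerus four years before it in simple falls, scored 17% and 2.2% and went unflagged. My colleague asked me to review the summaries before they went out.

Before flagging anyone, multiply the scores of patients with two or more old fractures by 1.3 for major osteoporotic fracture and by 1.7 for hip fracture. This woman's 17% becomes 22.1% and her 2.2% becomes 3.7%, so she belongs on the list on both counts.

The entries were correct, but the prior fracture box carries no information about which bones broke or how many. Even with bone density included, Canadian FRAX runs low after repeated fractures or a clinical vertebral fracture. I would redo the summaries as follows.

1. Confirm that every fracture preceded the scan by more than two years. Patients with newer ones need a separate recency adjustment.
2. Count distinct, clinically diagnosed low-trauma fractures, leaving out the skull, neck, hands, ankles and feet. Note which were vertebral.
3. Keep the FRAX run with femoral neck density, making sure the box is ticked for everyone with a qualifying fracture.
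4. For two or more fractures, use both factors above. A vertebral fracture among them does not earn a second 1.3.
5. For a single clinical vertebral fracture, multiply only the major fracture score by 1.3. For a single hip fracture, a single other fracture or none, change nothing.
6. Apply the thresholds, and keep the original scores to show whose flag depends on the correction.

These factors have only internal validation, mostly in women referred for scans. The hip factor is imprecise, and the excess after exactly two fractures may be smaller. They are not established for other national models, scores without bone density, or symptomless vertebral fractures seen only on imaging. If the hospital has follow-up records, she can divide observed ten-year incidence, with death as a competing risk, by the mean adjusted prediction in each history group. The ratios should be near one.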